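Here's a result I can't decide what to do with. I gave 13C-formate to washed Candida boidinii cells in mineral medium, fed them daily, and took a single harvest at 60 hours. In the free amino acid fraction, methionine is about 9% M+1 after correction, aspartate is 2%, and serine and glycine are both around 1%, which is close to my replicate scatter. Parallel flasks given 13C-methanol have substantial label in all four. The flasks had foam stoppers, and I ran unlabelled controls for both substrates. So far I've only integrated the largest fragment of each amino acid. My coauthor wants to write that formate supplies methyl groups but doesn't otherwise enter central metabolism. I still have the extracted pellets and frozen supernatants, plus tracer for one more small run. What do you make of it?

Your coauthor is probably right about the methyl groups, but 60 hours may be too late to see where else formate went. In non-growing yeast on formate alone, free serine, glycine and aspartate can gain label and then lose it despite refeeding, while methionine stays labelled. The likely reason is starvation: oxidising formate yields only one NADH, so assimilation stalls and unlabelled biomass carbon dilutes the pools. Methanol supplies more energy and supports growth in this yeast, so those flasks don't validate your timing.

That needs testing in C. boidinii, since unlabelled serine from protein breakdown may instead dilute the pool throughout. Methionine takes its backbone from aspartate, so the extra seven points or so suggest methyl labelling through folate. Aspartate's 2% could easily be refixed CO2, since this yeast oxidises formate readily.

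Start with the existing files, because a coeluting ion could also produce that 9%. Check that the excess appears in a second fragment containing the methyl group and disappears in one lacking it. With TMS, compare m/z 176 with 128, which has lost that carbon. With TBDMS, 320, 292 and 218 all retain it and should roughly agree. Then assay formate in the supernatants. Finding none would suggest washout between feeds, while a build-up would fit stalled consumption. Labelled methanol and CO2 can also cross foam stoppers, although methanol should have labelled all four amino acids. Natural abundance in unlabelled controls from the same shaker would largely dismiss that.

Hydrolyse the pellets too. Labelled protein serine or alanine would reveal earlier incorporation, though a negative means little without growth.

I'd spend the remaining tracer on triplicate flasks of fresh cells, kept away from labelled methanol, sampled before the first feed and 0.5, 2, 6, 24 and 60 hours afterwards. If you can only manage one harvest, choose about 24 hours. Measure and top up formate every 5 to 12 hours, harvesting sooner if consumption drops sharply. Include unlabelled formate plus 13C-bicarbonate if you can. Transient serine labelling would mean your harvest missed it, and label in a fragment lacking the carboxyl carbon (TMS 204 or TBDMS 362) would support direct incorporation. Flat serine with formate being consumed and methionine rising would support your coauthor.

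If you must submit now and the fragments agree, write: "At 60 hours, free methionine was labelled, consistent with formate incorporation into its methyl group, with little enrichment in aspartate and none clearly detected in serine or glycine. Earlier labelling of these pools cannot be excluded."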